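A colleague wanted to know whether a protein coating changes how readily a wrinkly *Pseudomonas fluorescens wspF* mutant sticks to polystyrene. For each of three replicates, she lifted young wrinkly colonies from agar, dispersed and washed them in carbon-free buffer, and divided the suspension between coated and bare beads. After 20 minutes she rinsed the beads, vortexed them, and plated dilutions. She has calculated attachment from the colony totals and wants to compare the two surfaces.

Her totals are suitable for this comparison. The concern with a wrinkly mutant arises when it multiplies in shaken broth, as in an overnight culture followed by a day with beads. Smooth variants can then become a sizable minority, probably because suppressor mutations spare them the expense of making extra matrix. Under those conditions, both colony types must be counted in the inoculum and the harvest, or wrinkly attachment will be overstated.

Her cells went directly from visibly wrinkly colonies into buffer without a carbon source, and they met the beads for only 20 minutes. There was no period of liquid growth in which a rare variant could overtake its neighbors.

She should proceed with the usual calculation, multiplying colonies by the dilution factor and by the ratio of recovery volume to plated volume. This gives colony-forming units per bead. She can then divide the coated value by the bare value for each suspension and report the three ratios with their spread, describing the result as an effect on initial adhesion.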